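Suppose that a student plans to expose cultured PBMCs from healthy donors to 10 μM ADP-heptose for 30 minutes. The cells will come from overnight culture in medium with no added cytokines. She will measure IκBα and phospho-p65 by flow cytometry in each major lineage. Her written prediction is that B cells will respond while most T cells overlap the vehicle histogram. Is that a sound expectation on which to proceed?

Her expectation is sound. Predicting a largely unshifted T cell population would be a mistake if the stimulus were 50 nM PMA, which activates NF-κB in essentially all T and B cells in these cultures within 30 minutes, even without ionomycin. Her prediction, however, concerns ADP-heptose in cells that have received no cytokine. Unprimed T cells and monocytes respond minimally to this ligand, whereas B cells respond without priming.

The experiment can therefore follow the ordinary procedure.

1. Set up four 200 μL tubes per donor: vehicle, 10 μM ADP-heptose, 50 nM PMA and 100 ng/mL ultrapure LPS. PMA is the positive control for T and B cells. Monocytes need the LPS tube because they give no robust response to this PMA treatment.
2. Hold the tubes in a 37°C water bath for 30 minutes.
3. Add 2 mL of BD Phosflow Lyse/Fix buffer to each, and leave them at 37°C for 10 minutes.
4. Permeabilize the cells in BD Perm Buffer II on ice for 30 minutes.
5. Block, and stain for IκBα, phospho-p65, CD3, CD20 and HLA-DR.
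6. Gate T cells, B cells and monocytes, and compare each with the same lineage in the vehicle tube. Activation lowers IκBα and raises phospho-p65.

If T cells shift with PMA but barely move with ADP-heptose, the stain is working and the ligand is behaving as expected. There would be nothing to repair.

That reading would describe unprimed cells only. To ask whether T cells and monocytes are capable of a robust response to ADP-heptose, she would first give them 1,000 U/mL IFN-γ for 16 hours. Her present prediction does not require that step. She should run the experiment in unprimed cells and accept a mostly stationary T cell peak in the ADP-heptose tube as the normal result.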